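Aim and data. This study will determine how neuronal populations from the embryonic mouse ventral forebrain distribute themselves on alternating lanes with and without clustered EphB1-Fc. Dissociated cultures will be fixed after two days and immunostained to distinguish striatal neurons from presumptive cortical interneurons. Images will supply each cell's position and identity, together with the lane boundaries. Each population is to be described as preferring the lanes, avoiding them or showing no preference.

Conditions. Two coatings will run in parallel: 10 µg/mL EphB1-Fc with 30 µg/mL clustering antibody, and 50 µg/mL with 80 µg/mL. Interneurons avoid both, whereas striatal neurons spread evenly on the first and accumulate on the second. Using interneuron avoidance to validate a single low dose would therefore miss the striatal response. Both reagents rise together because their separate contributions are unknown. Each coating will have an Fc-only control matched in molarity and antibody.

Scoring. The fraction of cells on coated lanes will be divided by the fraction of area those lanes cover, so that 1 means an even spread. Populations will be scored separately, since opposite responses can cancel when pooled.

Interpretation. A population that stays even on both coatings will be reported as having no preference at those doses, and its Src phosphorylation at tyrosine 418 will be compared on and off the lanes. Accumulation will not be described as stopping without a separate motility test. Shifted controls will raise suspicion of a coating artefact. If a preference emerges only at the higher coating and controls remain even, we will use that coating.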